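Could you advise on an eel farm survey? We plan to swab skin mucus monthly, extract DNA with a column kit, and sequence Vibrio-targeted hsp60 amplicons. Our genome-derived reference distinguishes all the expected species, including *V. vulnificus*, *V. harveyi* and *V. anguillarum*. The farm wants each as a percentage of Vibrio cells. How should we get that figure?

Most people would worry about confusing close relatives, but your reference separates them. My concern is that one amplification must report on several different templates. Whatever it copies poorly looks scarce, and everything else gains share. Human geneticists meet this when a variant under a primer hides one gene copy, giving the same wrong count on every repeat.

Your raw reads would probably exaggerate *V. vulnificus*. In hsp60 sequencing, it and *V. cholerae* can turn 10% of cells into over 20% of reads, perhaps through primer affinity and having a copy on both chromosomes. Mucus and different companion species could change that, so measure it.

Take even and uneven mixtures of counted cells through extraction and sequencing. From the even one, calculate each efficiency as read share over cell share. Divide your survey shares by these and renormalise, provided that doing so restores the uneven mixtures.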